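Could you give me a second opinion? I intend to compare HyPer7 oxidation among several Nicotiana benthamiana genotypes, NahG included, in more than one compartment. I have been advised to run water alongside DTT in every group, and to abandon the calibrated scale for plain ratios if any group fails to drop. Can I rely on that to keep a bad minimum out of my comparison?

Yes. A clear drop identifies a usable working minimum, though it does not prove full reduction, and plain ratios contain no DTT reading to distort them.

For each genotype, compartment and condition, give matched leaves of several plants water or 10 mM DTT, then read F488/F405 three minutes later. Expect a rise in NahG cytosol and plasmodesmata, where calibrating would inflate the minimum and understate oxidation. With those tissues in your set, compare all the genotypes by raw ratio or relative to wild-type mock.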